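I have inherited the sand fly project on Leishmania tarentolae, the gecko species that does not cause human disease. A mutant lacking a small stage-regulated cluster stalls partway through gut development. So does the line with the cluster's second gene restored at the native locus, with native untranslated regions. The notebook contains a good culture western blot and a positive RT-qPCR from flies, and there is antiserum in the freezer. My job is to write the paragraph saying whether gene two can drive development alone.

I am tempted to write "not sufficient," but that assumes the protein was present in the fly. The blot tells me about flasks, and the PCR tells me about RNA. Leishmania regulates mostly after transcription, so both could look fine while gut cells lack the protein. Evidence for that happening is limited, and I will have to look for myself.

I need an add-back of the intact cluster, with its original order and spacing, fed in parallel with wild type, the deletion and the gene-two line. I will dissect when wild type expresses the protein, including before the stall if possible, and immunostain beside cultured add-back cells at identical settings. Deletion cells from flies will give me background. I will stage cells by shape, then compare brightness, location and positive fraction within stages.

If the cluster rescues and my line stains like it, I can write "insufficient in this background." If the right stage is present but dark, I suspect the construct. If that stage never forms, I cannot tell cause from consequence. For today, I can only write that the construct did not rescue and sufficiency is unresolved.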